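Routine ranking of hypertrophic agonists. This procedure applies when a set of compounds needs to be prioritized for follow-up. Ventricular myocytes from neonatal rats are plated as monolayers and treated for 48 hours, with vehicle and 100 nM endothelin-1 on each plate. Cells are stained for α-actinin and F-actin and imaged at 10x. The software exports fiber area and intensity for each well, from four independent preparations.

1. Confirm the cell source. Human iPSC-derived cardiomyocytes need transcript measurements before negative calls, because morphology and proBNP can hide severalfold NPPA or NPPB induction. These are neonatal rat cells, whose fiber area follows hypertrophic gene expression, so proceed with imaging.
2. Check that endothelin-1 increases fiber area, typically by about half, to establish that the plate responded.
3. Divide each compound's fiber area by its plate's vehicle mean to remove plate differences.
4. Average within preparations, since these are the independent units, then rank the compounds and follow up the strongest.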